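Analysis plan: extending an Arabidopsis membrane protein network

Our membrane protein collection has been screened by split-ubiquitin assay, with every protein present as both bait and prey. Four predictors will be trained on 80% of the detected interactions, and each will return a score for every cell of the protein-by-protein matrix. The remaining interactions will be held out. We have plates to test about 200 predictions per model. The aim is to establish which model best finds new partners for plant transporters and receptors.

The matrix diagonal pairs each protein with itself. Self-interactions are typically far denser than interactions between different proteins, so a model that favors the diagonal can lead a pooled ranking while finding almost no partners. Retesting would not expose this, because real homodimers confirm. We will therefore compare models separately on and off the diagonal.

1. With N proteins, S self-interactions and E interactions between different proteins, we will calculate S/N and E/[N(N−1)/2]. Their ratio estimates the gain from merely guessing self-pairs. It can reach several tens in human two-hybrid data, but we need the value for this screen.

2. We will count self-pairs in each model's top 200, its held-out hits and, later, its confirmations. Counting distinct proteins is no substitute, since 200 self-pairs cover 200 proteins.

3. For the primary comparison, we will remove the diagonal and training pairs from all candidates, and remove self-interactions from the held-out positives. We will then take a fresh top 200 and recompute precision and area under the precision-recall curve. Per-protein rankings will exclude the protein itself.

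4. Self-pair predictions will be evaluated against random self-pairs and self-pairs ranked by training degree, because self-interacting proteins tend to have more partners.

5. We will compare the masked lists with a baseline that multiplies the two proteins' training degrees, stratify by degree, and check whether hits cluster in a few transporter families.

6. Pairs for the plates will be chosen after masking and run alongside positive and random reference pairs. We will report positives/(positives + negatives) for each pair type, with counts and confidence intervals. Failed tests and autoactivators will be listed separately.

A model will be called better at finding partners only if it leads off the diagonal. A lead that vanishes there will be credited to self-interaction prediction.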